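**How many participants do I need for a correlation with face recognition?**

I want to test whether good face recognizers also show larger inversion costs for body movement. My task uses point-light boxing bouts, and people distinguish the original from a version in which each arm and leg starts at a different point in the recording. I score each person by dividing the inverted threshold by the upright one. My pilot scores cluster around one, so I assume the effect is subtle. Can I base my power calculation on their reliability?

That calculation would size your study around a score with almost no inversion cost in it. Shifted but intact limbs probably still look human, so inversion hurts both alternatives alike.

Rebuild the foils first. Show three limbs per figure, draw three time offsets, and assign them to each limb's three joints, reshuffling the same offsets for every limb. Inversion should then roughly double thresholds. Evidence for this is limited to fighting pairs with short-lived dots, so pilot again, estimate the new score's reliability, and plan your sample from that.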